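Molecules that coincide on a measuring scale are usually recorded as whichever one was expected. When a reverse transcriptase is assayed for switching to a new template, products of the predicted length are scored as successes. Some, however, come from jumps to another copy of the original template, so switching is overestimated.

Mobility misleads in the same way. On native gels, the enzyme SOD1 fused to EGFP runs so near a mouse cell's own SOD1 that host activity is added to the fusion's. A different tag, tdTomato, pulls them apart.

**Worked case.**

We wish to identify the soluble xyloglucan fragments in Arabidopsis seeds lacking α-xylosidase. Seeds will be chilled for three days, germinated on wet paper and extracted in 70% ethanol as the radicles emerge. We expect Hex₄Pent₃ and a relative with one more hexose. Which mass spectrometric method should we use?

Naming a compound by mass invites the same merging of neighbours. In routine positive-mode MALDI, a potassium adduct is the expected occupant of the position 16 Da above a sodium adduct. The oxidized sugar's sodium adduct lands there too, like the host enzyme, and would be counted as unmodified material.

Oxidation can be extensive in these seeds, so potassium must not be the default. Just as changing the tag separates the enzymes, changing the ion separates the sugars. Use high-resolution negative-mode LC-MS/MS and seek both deprotonated pairs: 1061.341 with 1077.336, and 1223.394 with 1239.389. Fragment the heavier members, assigning reducing-end oxidation where the ordinary 120 Da cross-ring loss becomes 136 Da.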